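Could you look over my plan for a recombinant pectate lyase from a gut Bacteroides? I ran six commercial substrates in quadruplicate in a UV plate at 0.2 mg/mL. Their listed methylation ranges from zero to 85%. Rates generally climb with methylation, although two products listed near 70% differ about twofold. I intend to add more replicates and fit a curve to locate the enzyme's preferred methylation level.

Spend that effort on the substrates, because extra wells still leave you with six pectins. Your two 70% products may differ in chain length, which can outweigh methylation as a predictor of rate. A fragmented product at the top of your range could also produce the upward trend.

Start by running all six on a size-exclusion column calibrated with pullulan. Note the apparent number-average molecular weight (Mn) and any broad or late peaks. If you cannot buy more, restrict comparisons to those with similar profiles. Otherwise, build up to around fifteen, sizing each. Include polygalacturonic acid and more pairs with similar methylation, and avoid rhamnogalacturonans.

Replace the listed values with your own. Quantify galacturonic acid (GalA) with a color assay, and methanol and acetate after saponification. Methylation (DM) is 100 × methanol/GalA in moles, and acetylation (DA) is calculated likewise.

Repeat the initial rates at 235 nm, holding everything at 0.5 mg/mL, pH 8 and 1 mM calcium. Subtract each predictor's mean and divide by its standard deviation, then fit these z scores:

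rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

Acetylation below roughly 4% is the first term to sacrifice. See whether the DM terms remain important beside Mn, whose link to activity is correlational and varies by enzyme. Distrust the fit if DM and Mn track each other closely or if deleting any single pectin changes the answer.

You also need concentration curves. Methylation can move Km tenfold while moving Vmax only a fewfold, so the favorite at 0.2 mg/mL may lose near saturation. Take three long, size-matched pectins around 0, 55 and 80% DM through 0.01–2 mg/mL. Fit v = Vmax·S/(Km + S) and compare Km and Vmax/Km, or just initial slopes if nothing levels off. Calcium-induced thickening may depress the highest points.

Present activity against measured DM with Mn labels and the concentration, and name an optimum only if both analyses support it.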